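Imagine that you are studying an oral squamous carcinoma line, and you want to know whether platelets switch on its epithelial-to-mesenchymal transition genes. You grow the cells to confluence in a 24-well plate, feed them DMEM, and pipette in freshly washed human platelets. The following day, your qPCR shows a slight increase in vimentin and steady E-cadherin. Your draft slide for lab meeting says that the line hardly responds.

Think about what those platelets landed in. DMEM carries around 1.8 mM calcium, probably enough to let them activate on their way to the cells. You may therefore have underestimated the line. The remedy to try first is EGTA, roughly matched to that calcium and given just before the platelets. Dose matters greatly: about 2 mM can boost induction, but past 3 mM you may lose nearly all of it.

At the bench, rest your platelets at room temperature in PBS with 1% BSA and 0.2% disodium citrate, at 2–4 × 10⁸/mL. Put 220 µL of new medium on each well. Now multiply the EGTA concentration you want by the final volume, and divide by the stock concentration. For 2 mM in 240 µL, that means 4.8 µL of a 100 mM stock. Pipette it in, and follow straight away with platelets to 2 × 10⁷/mL.

Wait 18–20 hours before rinsing and taking RNA, because five hours is too soon for vimentin. If you want protein, top up with two volumes of fresh medium at 24 hours and collect on day three.

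I should tell you that the evidence is thin and the explanation unconfirmed. So try 0, 1, 1.5, 2, 2.5 and 3.5 mM, each with buffer, with platelets and with 20 ng/mL TGF-β. You want the best platelet response at which baseline, TGF-β induction and attachment all hold steady. The zero wells tell you what EGTA gained you. A 30-minute pretreatment with 5 µM SB431542 then tests whether the platelets work through TGF-β signaling.

Do this before withdrawing serum, adding more platelets or reaching for thrombin, which skips the tumor's own triggering step. A different medium needs its own titration, and chelation can muddle questions about aggregation or junctions. Finally, revisit your slide. High resting vimentin makes fold changes small, and E-cadherin can stay put even when vimentin soars.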